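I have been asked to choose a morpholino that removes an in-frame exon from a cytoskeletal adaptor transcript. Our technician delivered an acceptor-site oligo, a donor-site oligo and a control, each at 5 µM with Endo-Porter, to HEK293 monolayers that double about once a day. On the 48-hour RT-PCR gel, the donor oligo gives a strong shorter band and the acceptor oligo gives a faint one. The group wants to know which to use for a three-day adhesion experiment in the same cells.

Can I trust a two-day gel? I would hesitate in mature retinal organoids, where skipping after one low dose can keep building for a month. The likely reasons, though unproven, are that the oligo works its way into tissue slowly and then persists in cells that no longer divide. A faint early band there would call for waiting and weekly dosing before any increase in concentration.

These cells double daily, however. Every division dilutes the oligo they have taken up, and a monolayer is exposed to the medium from the start. I expect the effect to be strongest within a few days and then fade. The 48-hour harvest is a fair comparison, and it sits within the period the group cares about.

I will go ahead as usual. I'll correct band intensities for product length, calculate 100 × skipped / (skipped + full-length) for each replicate, and compare with the control. Provided viability is normal, I'll recommend the donor oligo and check the protein on day three alongside the adhesion assay.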